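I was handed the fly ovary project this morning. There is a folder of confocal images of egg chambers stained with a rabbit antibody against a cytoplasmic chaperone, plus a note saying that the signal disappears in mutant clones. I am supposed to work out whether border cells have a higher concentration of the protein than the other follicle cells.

I could just compare brightness, but those clones only establish specificity. If binding partners hide the epitope in one cell type, I could get the order backward in every ovary. I cannot tell from these images whether that happens.

I need to co-stain with an antibody from another host, preferably against another region, and calculate the ratio of border cells to other follicle cells with each. If both point the same way and differ little compared with the effect, I will accept it. Otherwise, I will report labeling only and look for an endogenously tagged line.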